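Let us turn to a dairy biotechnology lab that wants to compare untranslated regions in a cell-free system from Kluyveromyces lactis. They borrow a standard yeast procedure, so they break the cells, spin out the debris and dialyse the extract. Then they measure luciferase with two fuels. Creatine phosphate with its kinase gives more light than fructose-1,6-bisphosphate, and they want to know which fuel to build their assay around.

A yield reflects the fuel and the extract together. Fructose-1,6-bisphosphate needs working glycolysis, and dialysis probably washes away small molecules that sustain it. The creatine system bypasses that pathway. So prepare extract again, without dialysis or gel filtration, and compare both fuels beside a dialysed portion. In Pichia, on modest evidence, the loser can become the winner by roughly a factor of two. For Kluyveromyces, you have to check. Could you just put back NAD and phosphate? Apparently that is no replacement, and in untreated extract NAD can actually cost you protein.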